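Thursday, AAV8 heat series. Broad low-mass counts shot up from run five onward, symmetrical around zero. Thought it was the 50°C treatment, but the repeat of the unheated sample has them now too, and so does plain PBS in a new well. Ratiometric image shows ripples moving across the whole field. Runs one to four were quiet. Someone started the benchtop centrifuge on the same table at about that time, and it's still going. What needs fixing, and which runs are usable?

The centrifuge is almost certainly shaking the instrument. Ripples across the whole field and counts symmetrical around zero are what vibration looks like, and seeing them in plain PBS rules out the heat treatment as their source.

I'll stop it once its owner's spin is done, let the rotor come to rest, and record a minute of fresh PBS. If that looks like runs one to four, the fix is to move the centrifuge to another bench. If the ripples persist, I'll check that the isolation is on and unlocked, that no cable is taut or touching anything vibrating, and that the coverslip is seated with no bubble in the oil, then refocus.

Runs one to four are usable. From run five onward, the low-mass counts are unusable, so they say nothing about fragments or released DNA at 50°C. The empty/full ratios may survive if the capsid peaks sit well clear of the noise. I can test that by comparing peak positions, widths and percent full between the two unheated runs, and keep the later ratios as provisional if they agree.

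Once the blank is quiet, I'll rerun the calibrant, the unheated control and everything from run five on. I'll heat fresh aliquots if there's enough, since the treated ones may have changed while waiting.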